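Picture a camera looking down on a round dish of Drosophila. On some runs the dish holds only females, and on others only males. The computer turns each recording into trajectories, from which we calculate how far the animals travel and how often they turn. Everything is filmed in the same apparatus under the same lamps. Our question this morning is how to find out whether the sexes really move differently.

Give both sexes three millimetres of headroom. At two, they still walk, but their paths bend more, and locomotion changes more in females. Your identical dishes can therefore manufacture a sex difference. Would shaving off just half a millimetre help the tracker keep identities? Perhaps, but nobody should assume that is harmless, and averaging each single-sex video into one observation largely absorbs identity swaps anyway. Correct a few recordings to verify that. Then examine centre and edge separately, since overall means can conceal changes. Three isn't a proven optimum, so pilot two heights if your flies are unusually big.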